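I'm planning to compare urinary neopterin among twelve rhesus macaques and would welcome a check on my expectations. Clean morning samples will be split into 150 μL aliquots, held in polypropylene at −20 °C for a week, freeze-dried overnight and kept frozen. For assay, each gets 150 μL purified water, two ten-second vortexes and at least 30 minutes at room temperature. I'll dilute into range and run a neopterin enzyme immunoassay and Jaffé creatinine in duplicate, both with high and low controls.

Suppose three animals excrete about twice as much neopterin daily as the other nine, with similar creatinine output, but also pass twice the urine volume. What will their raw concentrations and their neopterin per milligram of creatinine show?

Concentration is the amount excreted divided by urine volume. Your three animals put twice the neopterin into twice the volume, so the changes cancel. Their unchanged creatinine output is spread through that doubled volume, so its concentration halves.

Could freeze-drying distort the ratio? It would have to alter recovery of one compound relative to the other, and do so nearly twofold between groups to erase this difference. Both are small molecules that tolerate freezing and drying, given the usual protection of neopterin from strong light. You are also restoring the original 150 μL, so they need only dissolve to their starting concentrations, and vortexing plus 30 minutes is ample. Any small proportional loss would be shared across samples.

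Assuming the morning samples reflect daily output, the three animals will have about the same raw neopterin concentration as the other nine, about half the creatinine concentration, and about twice the neopterin per milligram of creatinine.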